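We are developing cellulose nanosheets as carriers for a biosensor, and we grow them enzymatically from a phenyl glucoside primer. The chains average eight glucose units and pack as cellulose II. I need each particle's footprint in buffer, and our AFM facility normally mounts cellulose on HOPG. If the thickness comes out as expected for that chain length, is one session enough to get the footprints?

A correct thickness would not establish the footprints. The closely related p-nitrophenyl material, about six units long, appears as stiff sheets on mica but as soft, round, hard-to-track features on HOPG, at much the same height. That knowledge is thin and may not carry over to your end group and length, so first split one batch between both supports.

For the mica half, cleave 1 cm², add 60 µL at 4 mg/mL in water, and allow 16 hours of air-drying. Rinse, remove droplets with a soft carbon dioxide stream, and confine 220 µL of 50 mM sodium acetate, pH 5.0, inside a set hydrophobic border. Treat the HOPG half alike, and tap both at low force.

Look for isolated particles a little over 4 nm thick, from 0.5 nm × DP plus the end group. Judge the supports by whether edges match in both scan directions and persist on a second pass. If HOPG gives smeared circles and mica gives stable sheets, use mica throughout and report the footprints as mica-bound, dried and rehydrated.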